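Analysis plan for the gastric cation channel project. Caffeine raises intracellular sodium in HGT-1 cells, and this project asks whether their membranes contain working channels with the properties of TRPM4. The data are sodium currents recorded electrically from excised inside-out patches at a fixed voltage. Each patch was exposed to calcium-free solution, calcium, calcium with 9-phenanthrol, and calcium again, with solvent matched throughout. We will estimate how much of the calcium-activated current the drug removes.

The natural first analysis compares current with and without blocker, and we will use it. Such comparisons mislead in SBFI measurements of intact HGT-1 cells, where 9-phenanthrol overlaps the dye's spectrum and 500 μM TPPO raises the signal unaided, making knockdown the primary test. Our recordings involve no dye, so spectral overlap cannot affect them. After subtracting calcium-free current, we will calculate 1 − I(blocker)/I(calcium) for each patch, using the final calcium exposure to assess recovery and rundown. Inhibition will be reported as 9-phenanthrol-sensitive current consistent with TRPM4.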